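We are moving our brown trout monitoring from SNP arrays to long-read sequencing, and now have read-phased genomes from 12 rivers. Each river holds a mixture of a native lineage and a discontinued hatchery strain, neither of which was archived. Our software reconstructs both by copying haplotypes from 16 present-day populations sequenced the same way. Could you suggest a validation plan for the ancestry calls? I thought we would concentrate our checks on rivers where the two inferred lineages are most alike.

I would direct the checks by donor contrast, Rst. Long reads improve phasing, but both lineages are still identified through living stand-ins. Where those are equally related to both, even dissimilar lineages blur together, so Fst between lineages may barely track expected accuracy across rivers.

Start by sorting segments into their best-supported lineage, and put aside rivers where one is almost absent. For each donor population, estimate Fst to the native lineage (N) and the hatchery lineage (H). Use Weir–Cockerham with the counts available at each variant, accumulating numerators and denominators genome-wide before dividing. Rst is (N − H)² / (0.5 × [N + H]), averaged over your 16 donors.

Work upwards from the lowest-scoring river, since no threshold has been established. Look for a single donor that is nearest to both lineages, and treat confident calls there cautiously. Then create artificial mixtures, fit them without their true parent populations, and compare the software's confidence with its actual success.

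Include a few high-scoring rivers too. Rst is only a weak predictor, and its support comes from one method applied to humans.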